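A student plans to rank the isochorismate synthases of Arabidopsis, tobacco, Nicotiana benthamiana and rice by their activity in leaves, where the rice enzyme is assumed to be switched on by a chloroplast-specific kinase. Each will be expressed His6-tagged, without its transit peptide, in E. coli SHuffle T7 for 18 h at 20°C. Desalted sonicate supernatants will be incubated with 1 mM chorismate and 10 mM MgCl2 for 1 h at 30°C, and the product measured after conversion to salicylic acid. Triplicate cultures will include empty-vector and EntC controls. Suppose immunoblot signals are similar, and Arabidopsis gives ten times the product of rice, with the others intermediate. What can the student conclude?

E. coli makes the polypeptide encoded by a plant gene, but it does not supply the chloroplast's regulatory machinery. SHuffle cells assist disulfide formation, and growth at 20°C often helps folding, but neither provides a chloroplast-specific kinase. The desalted extract, given only chorismate and magnesium, offers no later opportunity for activation.

Would a missing modification matter here? It could be set aside if the enzymes worked independently of one, but the rice enzyme is assumed to need this kinase. It will therefore be assayed in its unactivated state, which lowers its apparent activity specifically. Switching an enzyme on can change its activity tenfold or more, enough to erase or reverse the observed gap. The controls do not address this: similar immunoblot signals indicate similar amounts of soluble protein, the empty vector measures background, and EntC shows that the assay works. Triplicates would simply reproduce the same bias.

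The student can conclude that, as made in E. coli and under these conditions, the Arabidopsis enzyme yields about ten times as much product as the rice enzyme, with the two Nicotiana enzymes between them. This does not establish their ranking in leaves, where rice could match or exceed the others. To rank them, the student should express tagged, chloroplast-targeted versions in their own species, recover them with phosphatase inhibitors and compare initial rates per amount of enzyme. Testing the rice enzyme with and without phosphatase treatment would check the assumed activation.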